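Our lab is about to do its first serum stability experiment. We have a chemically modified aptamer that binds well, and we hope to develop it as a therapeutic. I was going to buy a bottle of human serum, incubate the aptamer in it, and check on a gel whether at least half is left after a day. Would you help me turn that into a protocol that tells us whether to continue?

With that design, the bottle you happen to buy could decide the project. The same modified aptamer may survive over ten times longer in one human serum than in another. Make these three changes.

First, buy at least three independent sera, none heat-inactivated, and test them individually.

Second, give yourself a standard with a clinical record, such as pegaptanib's oligonucleotide, matched to your molecule in PEG status and ideally in end protection. Incubate both in parallel at 37 °C under identical conditions. Whichever serum degrades the standard fastest is your most demanding test.

Third, start sampling early. Take a prequenched zero, then 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 hours. Fit the intact fraction on denaturing gels to exp(−kt), and compare half-lives, 0.693/k, within each serum.

Continue if yours at least matches the standard in the demanding serum, lasts as long as you need in the others, and still binds. Redesign if it consistently falls short. Treat this as a rule of thumb with little validation, and rerun anything borderline.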